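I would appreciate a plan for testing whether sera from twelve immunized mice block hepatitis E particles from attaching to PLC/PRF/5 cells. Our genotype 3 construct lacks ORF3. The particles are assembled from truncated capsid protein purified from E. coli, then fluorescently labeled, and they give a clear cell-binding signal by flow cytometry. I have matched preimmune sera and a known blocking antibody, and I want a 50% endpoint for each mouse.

Choose a particle dose in the linear part of the binding curve, because excess particles soak up antibody and depress titers. You can then mix them directly with serum.

Detergent stripping is needed when particles carry a host membrane, as virus released from PLC/PRF/5 cells does even without ORF3. Yours are assembled from purified bacterial protein and never bud from those cells. Their surface is already exposed, so leave out the deoxycholate.

1. Prepare fourfold dilutions of immune sera, preimmune sera and the blocking antibody.
2. Add the fixed particle dose and incubate for 1 hour at 37°C.
3. Chill the mixtures and add them to cells for 1 hour at 4°C. Include cells alone and cells with particles but no serum.
4. Wash, measure median fluorescence, and subtract the cells-only background.
5. Calculate percent blocking as 100 × (1 − signal with serum ÷ signal without serum).

Provided that the control antibody blocks and preimmune sera do not, report the reciprocal dilution at 50% as an attachment-blocking titer.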